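I would have read glutamate markers in sorted Pitx3-eGFP mouse neurons as a property of dopamine cells. But this "dopamine" reporter also labels neurons with little or no dopamine machinery, and sorting enriches them, probably because the classical cells survive badly.

Likewise, I would have taken dividing F4/80-positive cells in cold-exposed brown fat for macrophages, although dendritic cells share the marker and probably contribute most of the division. Each time, the famous population inherits the traits of an overlooked one.

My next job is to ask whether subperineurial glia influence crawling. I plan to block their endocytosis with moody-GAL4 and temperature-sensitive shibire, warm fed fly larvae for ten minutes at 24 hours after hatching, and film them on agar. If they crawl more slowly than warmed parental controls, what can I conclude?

I too am letting one label define a population, and it will act wherever it is expressed. My overlooked cells are neuropil glia: in the brain at this age, moody-GAL4 reaches almost half of them, besides most subperineurial glia. Slowing could come from either, so I could only attribute it to moody-GAL4-expressing cells.

I'll cross to UAS-histone-RFP under matching conditions, stain for Repo, classify glia by position and shape, and count labelling in each class. Crawling involves the nerve cord, so that gets a separate count. Since I can't gate cells out of a behaviour afterwards, I'll also repeat the assay with a verified GAL80 sparing neuropil glia.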